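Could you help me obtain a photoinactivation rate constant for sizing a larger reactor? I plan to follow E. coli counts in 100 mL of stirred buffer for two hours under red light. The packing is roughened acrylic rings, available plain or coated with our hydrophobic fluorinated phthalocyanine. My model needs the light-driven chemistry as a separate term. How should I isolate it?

Isolating a term means choosing a background, and your handiest one has a different exterior from the working material. Such stand-ins can generate signal of their own, making the corrected effect too small. People measuring how bacteria capture non-infectious virus particles meet this when their blank particles, which lack the envelope protein, prove stickier than the real ones, probably through sugar binding.

Plain rings can likewise drain cells from the liquid, probably by adhesion. Subtract their decay rate and you risk a low constant and an oversized reactor.

The hydrophobic fluorinated coating can actually remove nearly all of that background, though the evidence is slim. So collect triplicate time courses for both packings, illuminated and dark, at matched stirring and temperature. Where ln(count) falls linearly with time, fit a decay constant. Subtract the dark constant from the lit one for the coated rings, then deduct any light-dependent increase on the plain rings. Provided that the losses act independently, that is your term.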